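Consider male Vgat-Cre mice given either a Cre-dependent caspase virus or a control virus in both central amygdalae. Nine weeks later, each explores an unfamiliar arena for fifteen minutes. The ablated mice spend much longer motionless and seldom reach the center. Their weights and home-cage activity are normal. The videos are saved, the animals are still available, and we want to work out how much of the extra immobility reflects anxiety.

The natural first move is to subtract control immobility from ablated immobility and call the difference anxiety. To see why that fails, follow how a motionless second arises.

The central amygdala, like the BNST, helps inhibit excitatory neurons in the posterior basolateral amygdala. Removing its GABAergic cells can produce epilepsy within one to two months, probably through disinhibition. Novel surroundings appear to provoke attacks, so home-cage activity can look normal. A tracker counts freezing, motionless seizures and postictal suppression alike.

A mouse's immobile fraction is therefore

M = s × Ms + p × Mp + (1 − s − p) × Mr,

where s and p are the fractions of the session spent in ictal and postictal states, and Ms, Mp and Mr are the immobile fractions within ictal, postictal and remaining time. Rearranging gives

Mr = (M − s × Ms − p × Mp) / (1 − s − p).

Tracking supplies only M. The other terms require EEG from the same session, which dictates the procedure.

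1. Check for unexplained deaths and score saved videos blind, including transfers: 1 for facial movements, 2 for nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death.
2. Since video misses subtle events, fit both groups with frontal and parietal screws and a cerebellar reference.
3. Record synchronized video and 1 kHz EEG over several home-cage days and, above all, through transfer and testing in a new arena.
4. Set thresholds from baseline and control traces. Inspect immobile bouts for spikes and for large discharges followed by flattening, ending each postictal window when the EEG recovers.
5. Report seizure incidence, and compare groups on both M and Mr.

Even Mr may reflect chronic epilepsy, and a short clean trace cannot exclude sporadic or deep seizures. Evidence for the novelty trigger is thin, so compare your own home-cage and test recordings. Meanwhile, call the immobility an effect of ablation, with seizures as a possible cause.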